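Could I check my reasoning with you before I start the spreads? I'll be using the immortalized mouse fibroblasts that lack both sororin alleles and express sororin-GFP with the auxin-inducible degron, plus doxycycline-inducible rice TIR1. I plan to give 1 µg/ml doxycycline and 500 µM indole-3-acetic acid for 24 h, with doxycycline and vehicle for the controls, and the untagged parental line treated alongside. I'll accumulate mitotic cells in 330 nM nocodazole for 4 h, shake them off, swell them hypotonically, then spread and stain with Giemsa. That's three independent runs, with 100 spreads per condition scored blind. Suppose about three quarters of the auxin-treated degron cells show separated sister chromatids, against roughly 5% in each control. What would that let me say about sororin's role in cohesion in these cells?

You could say that sororin is required for normal sister chromatid cohesion in these fibroblasts. About 75% against 5%, scored blind in three independent runs, is a large and convincing effect.

The controls pin it on loss of the protein. The degron cells given doxycycline and vehicle show that the tagged sororin supports cohesion and that inducing TIR1 does little harm by itself. The treated parental line shows that the chemicals alone don't separate sisters. All the groups get the same nocodazole, swelling and spreading, so those steps can't account for the gap.

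I do wonder whether some sororin would survive the auxin treatment, since degrons rarely remove every molecule. But leftover protein would help hold sisters together and make the defect look smaller. That would matter if you saw little or no phenotype, whereas here most cells have lost cohesion anyway. It might contribute to the quarter that still look paired, so I wouldn't read those as evidence of sororin-independent cohesion, but it leaves your conclusion intact.

As for when sororin acts, 24 h of treatment means that the cells you score will generally have gone through both S phase and G2 depleted. The result therefore covers establishment and maintenance together, and shows that cells need sororin to arrive in a mitotic arrest, and stay there, with their sisters joined. Go ahead with the spreads as planned.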